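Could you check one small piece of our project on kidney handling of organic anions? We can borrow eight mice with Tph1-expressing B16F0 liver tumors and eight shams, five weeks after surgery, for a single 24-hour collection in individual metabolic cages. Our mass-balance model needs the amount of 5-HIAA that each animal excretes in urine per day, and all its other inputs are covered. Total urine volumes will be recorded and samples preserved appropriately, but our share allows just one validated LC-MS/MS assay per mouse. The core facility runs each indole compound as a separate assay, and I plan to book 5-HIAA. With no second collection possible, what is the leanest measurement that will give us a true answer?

What we need for each mouse is an amount per day, which is the urine concentration multiplied by the volume passed in 24 hours. The volumes are already being recorded, so one concentration completes the calculation. Creatinine would help with a spot sample, but a timed total collection needs no such correction, and differences in urine dilution cancel in the product.

We should consider whether 5-HIAA is the right compound to spend the assay on. Tph1 raises serotonin synthesis, and mice can dispose of serotonin by other routes, including conjugation, so 5-HIAA need not capture the tumor's whole output. That would matter if we were estimating serotonin production or trying to confirm tumor activity. Our model asks for excreted 5-HIAA itself, however, and no other indole can supply that number. Even similar values in tumor and sham animals would be valid inputs.

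The same reasoning covers variation in tumor burden, food intake and kidney function at five weeks. Each may change how much an animal excretes, but that is real variation which we want to retain, and the model's other inputs are covered. It also means we should keep the animals separate, since pooling would lose the individual amounts.

That leaves errors in the measurement itself. Degradation is addressed by the preservation already arranged, and a validated LC-MS/MS assay should distinguish related indoles and handle the urine matrix and any necessary dilution. Evaporation raises concentration while lowering volume, leaving the amount essentially unchanged. A little urine can remain on cage surfaces, but this is an ordinary limit of metabolic cages that a different assay would not fix.

We can confidently book 5-HIAA as planned, with one assay on each mouse's mixed 24-hour urine, sixteen in all. Multiplying each concentration by that animal's recorded volume gives the daily excretion the model needs.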